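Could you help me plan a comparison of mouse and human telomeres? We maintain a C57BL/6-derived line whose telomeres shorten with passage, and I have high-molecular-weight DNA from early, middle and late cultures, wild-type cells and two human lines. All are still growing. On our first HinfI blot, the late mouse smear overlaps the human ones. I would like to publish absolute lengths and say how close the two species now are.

The usual approach is to report mean fragment size as telomere length, but that counts subtelomeric DNA as repeats. HinfI leaves roughly 10 kb of it on mouse telomeres and only a few kilobases on human ones. Your overlapping smears probably conceal much shorter mouse tracts, and a caveat will not repair a two- to threefold overestimate. Here is how to correct it.

1. Digest the wild-type DNA and all three passages. Quantify by fluorometry afterward and load equal amounts on one pulsed-field gel. Take particular care here, because lane signal will stand for repeat content.

2. Run the shorter samples on a constant-field 0.7% gel too. Pulsed-field analysis can miss fragments below about 5 kb.

3. Denature, hybridize with a telomeric probe and subtract background. From intensities ODᵢ at lengths Lᵢ, calculate I = ΣODᵢ and M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

4. Fit M = S + kI to the mouse lanes of each gel. The intercept S is the length remaining at zero repeat signal, which is your average subtelomere. Check that the fits are linear and agree, since uneven loading or interstitial repeats can distort them.

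5. Publish M − S, its uncertainty and raw M. If you cannot obtain a calibration series, subtract about 10 kb and call the result approximate. That figure rests on C57BL/6 material cut with HinfI and does not describe individual ends.

6. Obtain human repeat lengths using their own offset or sequencing.

7. Check by quantitative FISH, mixing both species' metaphases on one slide and identifying them by centromere position. Relative intensities should match your corrected lengths.

If M approaches S, switch to nanopore sequencing. Ligate an overhang-complementary adapter to undigested DNA and measure tracts from adapter to subtelomere. Keeping only complete telomeres favors short ones, so sort reads longest first and stop when read length falls below the running median telomere length. Report that median and the fraction below 3 kb.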